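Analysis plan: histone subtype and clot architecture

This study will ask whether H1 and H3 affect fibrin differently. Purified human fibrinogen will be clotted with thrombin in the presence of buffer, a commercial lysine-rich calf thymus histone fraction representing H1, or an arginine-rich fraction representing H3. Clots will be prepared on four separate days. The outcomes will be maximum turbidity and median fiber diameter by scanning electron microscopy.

Reagent composition will be established before groups are named. By tryptic LC-MS/MS, lysine-rich type III-S is largely H1, but arginine-rich type VIII-S is largely H4 and H2 variants with minor H3, so it cannot represent H3.

Each lot will undergo 15% SDS-PAGE against known amounts of purified histones, quantitative H3 immunoblotting where bands overlap, and LC-MS/MS confirmation. Turbidity and diameter vary too much to establish identity. Mixed arginine-rich lots will initially be dosed by mass and reported as mixed core histones. Conclusions about H3 will rest on an added recombinant H3 group.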